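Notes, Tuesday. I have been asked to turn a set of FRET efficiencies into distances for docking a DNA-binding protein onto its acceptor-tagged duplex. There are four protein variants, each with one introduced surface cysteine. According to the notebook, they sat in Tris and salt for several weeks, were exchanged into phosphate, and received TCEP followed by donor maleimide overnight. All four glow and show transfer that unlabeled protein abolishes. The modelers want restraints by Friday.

I should withhold the distances until peptide mapping shows where each donor sits. Every restraint assumes that the dye is on the cysteine, but stored variants can pair into disulfide dimers that TCEP leaves intact. Overnight, the maleimide would then attack lysines and the amino terminus. Such protein could still bind DNA and be competed off, while my distance would blend several unknown positions.

I'll request tryptic digests and tandem mass spectrometry, allowing dye and its hydrolyzed form on cysteine, lysine and the amino terminus. Intact mass would only count dyes.

Meanwhile, I'll compare untreated, TCEP-treated and DTT-treated stocks on a nonreducing gel, starting with 10 mM DTT for 30 minutes at room temperature. I can't predict which variants resist TCEP, so all four get tested for a band at double mass.

Any mislabeled variant gets remade. I'll reduce it until the gel shows essentially only monomer, desalt thoroughly so DTT cannot consume the dye, and immediately add fivefold maleimide for two hours at room temperature, pH 7.4. After cleanup and remapping, I'll remeasure its efficiency.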